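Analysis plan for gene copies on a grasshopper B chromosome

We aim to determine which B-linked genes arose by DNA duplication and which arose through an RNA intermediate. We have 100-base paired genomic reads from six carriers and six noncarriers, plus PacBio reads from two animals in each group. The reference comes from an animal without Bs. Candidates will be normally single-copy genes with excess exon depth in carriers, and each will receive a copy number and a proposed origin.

Origins will be assigned from the structure of long reads, examined in two separate passes. Short-read excess limited to exons cannot decide the matter, because complete copies also produce it when their introns are too divergent to align.

The first pass will map carrier and noncarrier long reads with NGM-LR. Carrier excess spanning exons and introns, with variants concentrated in introns, will indicate a complete duplicate.

The second will realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP. Direct exon-to-exon joins will support a retrocopy, which the first pass can miss. GMAP will not supply depth estimates, since it can leave most ordinary genomic reads unmapped.

For copy number, we will divide short-read depth by each animal's genome-wide mean and calculate the carrier-to-noncarrier ratio R separately for exons and introns. Extra copies will be estimated as 2R − 2 from exons, flagging poor noncarrier coverage, which inflates R.

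Each structure must explain all alignments and recur across carriers. Otherwise, we will report amplified exons compatible with either origin.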